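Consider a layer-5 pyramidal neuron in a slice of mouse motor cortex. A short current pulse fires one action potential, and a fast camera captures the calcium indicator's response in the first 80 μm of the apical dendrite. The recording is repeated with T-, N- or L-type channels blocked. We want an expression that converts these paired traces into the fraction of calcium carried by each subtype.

The usual expression is 1 − drug/control, whose flaw is that it assumes both traces came from the same spike.

A low-affinity indicator reports roughly the summed influx. Write the control signal as S = A(V) + R(V), where A is entry through the targeted subtype, R is the remainder, and V is the local waveform. Complete, selective block removes A and leaves a waveform V′. Therefore:

1 − drug/control = A(V)/S + [R(V) − R(V′)]/S.

The first term is the share we want. The second is an error that vanishes when the waveform is unchanged.

In these dendrites, ML218 plus NNC 55-0396 lowers the spike, which should make the error positive. A drop of roughly a third therefore cannot establish substantial T-type entry. N-type block removes BK potassium channel activation and widens the spike, making the error so negative that calcium rises by roughly a quarter. Calcium data alone cannot separate the terms, which dictates the procedure.

1. Obtain S with 2 mM Cal-520FF at about 20 kHz. Since fluorescence tracks accumulated entry, fit ΔF/F with a product of sigmoids and differentiate for the current's timing.

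2. Most importantly, observe V and V′ at that site for each blocker, with identical delivery. Load JPW1114 for 30 minutes, repatch without dye, acquire at 20 kHz, correct bleaching, and average about four sweeps. Use 8–10 cells, separate ones if necessary.

3. Test whether V′ equals V. Compare heights, then compare peak-aligned differences with prestimulus noise 0–0.5, 0.5–1 and 1–2.5 ms after the peak. Widening in the earliest interval, ahead of peak current, points to tight BK coupling.

4. Given early widening or extra calcium, remove BK from both conditions. Apply 1 μM iberiotoxin, add the blocker, and evaluate 1 − both/iberiotoxin. A reversed sign supports coupling, and the fraction applies to the broadened spike.

5. Given shrinkage, the error remains unknown. Report both reductions without assigning a share, and try a chemically unrelated drug.

The algebra is general, but the drug effects rest on thin evidence that differs among laboratories. Remeasure both signals for each species, cell type and location.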